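Anyone testing a kinase would expect a substrate made in E. coli to start free of phosphate. However, the protein can arrive already modified, probably by the host's enzymes. Repeating the assay then detects the same phosphate each time, strengthening confidence in a false target. More generally, an organism chosen for convenience contributes its own biology, and replication cannot average that away.

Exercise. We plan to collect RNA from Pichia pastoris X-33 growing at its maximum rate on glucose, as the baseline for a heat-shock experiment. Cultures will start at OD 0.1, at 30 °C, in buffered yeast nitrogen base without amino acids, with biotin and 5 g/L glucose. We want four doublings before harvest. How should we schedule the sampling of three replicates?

Solution. The timetable presumes that an everyday host provides an undisturbed baseline. Any defect it carries will enter every replicate before treatment begins. X-33 corresponds to the E. coli, and an existing nutrient limitation to the existing phosphate. Although sold as wild type, it has a faulty His4 enzyme (C557G) and grows slowly without histidine. Harvest would come late, and the RNA would describe histidine-limited cells while being labelled maximum growth.

Here the host lacks an activity, so we can supply the missing product. Add 40 mg/L histidine to both preculture and main culture. In a pilot, read OD hourly with 0, 40 and 80 mg/L, and obtain µ from the exponential slope of ln(OD). Once doubling the dose no longer raises µ, schedule harvest at 4 ln(2)/µ plus any lag, confirming an OD near 1.6. If the baseline must be wild type, pilot and use Y-11430 (CBS7435), because X-33 keeps over 70 other mutations from GS115.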